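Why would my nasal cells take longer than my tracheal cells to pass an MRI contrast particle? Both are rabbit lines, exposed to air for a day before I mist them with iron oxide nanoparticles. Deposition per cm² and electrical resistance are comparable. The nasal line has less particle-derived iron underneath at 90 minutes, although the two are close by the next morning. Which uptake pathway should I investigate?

Most people would reach for endocytosis inhibitors, but that assumes both lines encounter the same particle concentration. Each has spent a day making its own surface liquid, and one layer may be several times deeper. More liquid means more dilution and farther to travel, which could produce your late start and overnight recovery.

Check with roughly ten spare inserts of each line. When you would normally mist them, draw off and measure the liquid without rinsing. Multiply microliters by 10 and divide by the area in cm² to get micrometers. Pipettes fail below about 10 µm, so use confocal imaging there. Add the mist's own depth. Ten times the dose in ng/cm², divided by that total, gives the starting µg/mL.

Then repeat your exposure, washing the undersides and changing plates at once. At both times, keep two apical rinses separate from the cells and basal medium.

If the nasal layer is deeper and holds iron longer, liquid is a suspect, though its causal role is not established. Match the depths and confirm the barriers remain intact. Pursue uptake pathways if the delay persists.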